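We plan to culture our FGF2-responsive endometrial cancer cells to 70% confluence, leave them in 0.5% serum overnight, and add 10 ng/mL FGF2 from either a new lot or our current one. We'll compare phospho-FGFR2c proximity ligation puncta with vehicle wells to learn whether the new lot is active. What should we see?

A pretreatment can change the state you hope to capture, much as heavy dosing with ribosome-stalling drugs can weaken the associations it was meant to preserve. Yours can lower the cells' own FGF2 and so hide autocrine signalling. That varies between labs and lines, and anyone studying the loop should check ligand and signal in both 10% and 0.5% serum.

It could well happen in your wells, but it misleads only when the question concerns endogenous ligand. Yours comes from a tube, and starved cells still respond to that. Starve as planned, stimulate for 30 minutes with 5 µg/mL heparan sulfate, and expect an active lot to raise puncta clearly above vehicle, as the current one should.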